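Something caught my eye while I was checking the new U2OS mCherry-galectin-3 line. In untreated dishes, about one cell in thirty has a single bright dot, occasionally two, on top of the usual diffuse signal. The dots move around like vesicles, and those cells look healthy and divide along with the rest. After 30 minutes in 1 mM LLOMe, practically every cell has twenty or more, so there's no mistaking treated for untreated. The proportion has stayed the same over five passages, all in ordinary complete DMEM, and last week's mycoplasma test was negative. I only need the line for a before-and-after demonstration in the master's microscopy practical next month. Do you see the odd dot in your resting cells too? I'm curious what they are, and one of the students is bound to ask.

I don't have cultures of my own, but an occasional dot in resting cells is normal for galectin-3 reporters, and your line sounds fine for the practical.

Most likely, each dot is an endosome or lysosome that has ruptured spontaneously. Galectin-3 sits in the cytosol and binds sugars that normally face the inside of these compartments, so it gathers wherever a membrane tears enough to let it in. That happens now and then in healthy cells, which usually clear the damaged vesicle by autophagy. Some dots may instead be reporter that has been delivered to intact lysosomes, where mCherry keeps glowing because it tolerates acid and proteases. You can't distinguish the two by eye, and you don't need to for this demonstration.

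You could tell the students, "Lysosomes occasionally break even in healthy cells, and the cell cleans them up. LLOMe makes many break at once." It would also make a nice exercise to have them count dots per cell in the same field before and after treatment, as they'll see for themselves why a control needn't read zero to be useful.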